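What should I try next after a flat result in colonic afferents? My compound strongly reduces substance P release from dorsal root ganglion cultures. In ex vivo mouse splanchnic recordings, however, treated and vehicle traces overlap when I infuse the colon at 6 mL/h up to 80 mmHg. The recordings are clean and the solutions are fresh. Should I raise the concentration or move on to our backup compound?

Change the stimulus first. Your ramp lasts roughly 100 seconds and has no detectable substance P component to inhibit. Long, high-pressure filling exposes one worth about a third of the response. At 1 mL/h, run two reference ramps to 40 mmHg, apply compound or vehicle, and then fill once to 120 mmHg, aiming for 10 minutes. Express firing above rest as a percentage of the second reference's peak increase, and compare curve areas. This approach has little replication, so include a 10 µM aprepitant group. Trust a negative result only if that NK1 antagonist reduces firing.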